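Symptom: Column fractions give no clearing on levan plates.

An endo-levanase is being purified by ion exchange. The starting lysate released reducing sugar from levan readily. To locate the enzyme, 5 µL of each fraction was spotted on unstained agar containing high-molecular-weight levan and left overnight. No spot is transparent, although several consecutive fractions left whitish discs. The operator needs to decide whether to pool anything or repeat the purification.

Likely cause: The whitish fractions may contain the enzyme. Incomplete digestion can increase the turbidity of levan agar even without cells, while clearing probably requires further hydrolysis. Looking only for transparency can send active fractions to waste.

Action: Save every fraction that produces either cloudiness or clearing, and confirm it as follows.

1. Spot matching elution buffer as a control and incubate it in the same way.
2. Melt plugs from the discs, their margins, the buffer spot and remote agar at 100°C.
3. Load 0.5 µL portions on a silica thin-layer plate with levan, fructose, sucrose, 1-kestose and nystose standards.
4. Working in a fume hood, run the plate twice in chloroform, methanol and water (90:65:15 by volume).
5. Dip it in 3% urea and 1 M phosphoric acid in water-saturated butanol, and bake at 120°C for 10 minutes.

Decision: An oligosaccharide ladder missing from buffer and remote plugs supports endo-activity. Choose which fractions to pool by their initial rates of reducing-sugar release.

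Caution: Clouding is documented for only one enzyme and levan pairing, so verify your own before relying on appearance.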